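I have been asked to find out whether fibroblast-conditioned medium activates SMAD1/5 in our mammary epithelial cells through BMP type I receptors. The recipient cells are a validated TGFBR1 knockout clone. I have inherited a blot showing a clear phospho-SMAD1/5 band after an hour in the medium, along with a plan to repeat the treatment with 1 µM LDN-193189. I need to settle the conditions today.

Could this inhibitor leave a misleading remainder? That happens when TGF-β signals through TGFBR1, which may phosphorylate SMAD1/5 held by inhibited ACVR1. Low-dose SB-431542 then completes the block.

The medium might contain TGF-β, but my cells lack TGFBR1, so that route cannot operate. LDN-193189 alone is appropriate.

I will compare control medium with conditioned medium, each with vehicle or 1 µM inhibitor, and lyse at one hour. BMP4 with and without the drug will confirm its activity. If the normalized band returns to baseline, that supports signaling through BMP type I receptors.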